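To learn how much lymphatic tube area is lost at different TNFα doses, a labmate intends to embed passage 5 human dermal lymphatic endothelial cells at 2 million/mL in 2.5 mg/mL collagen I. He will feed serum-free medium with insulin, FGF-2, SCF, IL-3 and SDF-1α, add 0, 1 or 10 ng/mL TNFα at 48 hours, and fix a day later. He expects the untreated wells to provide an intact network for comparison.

Add 10 µM forskolin, 100 µM IBMX, 10 µM SB239063 and 10 µM tubacin to every well, starting with the feed that follows the 30-minute polymerization. As written, the plan will not provide the intact control he expects. The five factors alone leave these cells mainly as cords that appear to fall apart, so there would be few tubes for TNFα to act on. With the drugs, branched networks open their lumens within two to three days.

At 48 hours, he should deliver the TNFα in fresh medium that still contains all the factors and drugs. TNFα causes regression within a day despite their presence. A few extra wells given 10 ng/mL TNFα, 10 ng/mL IFNγ and 1 µg/mL thrombin together will serve as a positive regression control.

At 72 hours, he should confirm lumens by CD31 staining and confocal sectioning in some gels, and score toluidine blue tube area at positions chosen beforehand in the rest. The dose series can go ahead with the four drugs in all arms, including the zero dose.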